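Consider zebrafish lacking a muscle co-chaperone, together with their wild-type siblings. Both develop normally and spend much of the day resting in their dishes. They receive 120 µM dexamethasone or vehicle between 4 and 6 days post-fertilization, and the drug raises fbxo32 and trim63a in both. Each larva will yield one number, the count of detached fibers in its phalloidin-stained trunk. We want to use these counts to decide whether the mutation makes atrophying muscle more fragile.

The important detail is that the larvae are mostly resting. Phalloidin shows which fibers have come loose, and coming loose presumably requires both weakness and load.

As a simple model, give each of N fibers a failure threshold S, and let L be the greatest load it experiences. Then the expected count is N × P(S < L). Atrophy lowers S, and the mutation may lower it further. If resting L lies below nearly every threshold, however, both genotypes score about zero. Adding larvae mostly measures that zero more precisely.

To separate the genotypes, we must raise L into the range of the weakened thresholds while staying below healthy ones. Heat stimulates swimming, and the procedure follows from this.

1. Drug, genotype, and heat could each cause damage, so include all eight combinations, with at least 20 larvae apiece across three independent experiments.
2. Load must follow weakening, so apply 39 °C for 1 hour at the end of dosing. Measure the medium's temperature, match volumes and timing, and keep unheated groups at 28.5 °C. Avoid warming before dosing, which can be protective.
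3. Load requires movement, so leave larvae awake. Verify comparable swimming, because a sluggish mutant would have a lower L and seem stronger.
4. Preserve the outcome promptly. Record deaths, anesthetize with 0.2 mg/mL tricaine, and fix in 4% paraformaldehyde at 4 °C for 18 hours or longer.
5. Stain and count recoiled stumps blind. Compare the classes 0, 1–6, and 7 or more by chi-square test, using an exact test for sparse tables.

Excessive load would erase the contrast too. Pilot for mild damage in treated wild types and nearly intact vehicle controls. Detachment in heated, vehicle-treated mutants implies weakness independent of dexamethasone.

The evidence is thin, and this model is an inference, since heat may also lower S by stressing proteins. The quantity to report is therefore susceptibility to detachment under heat challenge.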